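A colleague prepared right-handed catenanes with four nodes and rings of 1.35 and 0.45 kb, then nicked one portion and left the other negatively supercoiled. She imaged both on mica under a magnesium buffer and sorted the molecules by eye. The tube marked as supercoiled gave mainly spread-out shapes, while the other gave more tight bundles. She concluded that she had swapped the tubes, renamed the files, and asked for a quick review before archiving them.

Restore the original names, because these shapes fit them. Mg²⁺ deposition strips most plectonemic crossings from small DNA, so supercoiling need not look compact. The right-handed link favors positive writhe, which can fold a nicked large ring into a bundle, whereas negative supercoiling works against that folding. To check, image unlinked plasmids in both states in her buffer and confirm that few supercoiled crossings remain. Then settle tube identity on a gel. Evidence for this reversal covers only a geometry like hers, so shape alone should not decide a label.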